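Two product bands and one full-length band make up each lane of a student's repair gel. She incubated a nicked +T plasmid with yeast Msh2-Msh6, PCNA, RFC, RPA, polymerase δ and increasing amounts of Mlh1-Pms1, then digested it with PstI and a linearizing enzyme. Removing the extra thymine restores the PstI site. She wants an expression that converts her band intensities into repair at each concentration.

Fragments appear whenever both strands are cut close together, whichever enzymes cut them. PstI cuts both strands of repaired DNA, but it also nicks the insertion-free strand of unrepaired DNA. An opposing Mlh1-Pms1 nick within about five nucleotides usually finishes that break.

Define C = 100 × fragments / (fragments + full-length linear DNA). Then C(complete) = S + N, where S requires synthesis and N comes from nicked, unrepaired molecules.

Isolating N requires eliminating S while preserving incision. Removing Msh2-Msh6 or Mlh1-Pms1 loses N too. Removing only polymerase preserves it, giving:

S ≈ C(complete) − C(no polymerase).

Measure and report both terms at every concentration, because N can rise with endonuclease dose. The relation is approximate because polymerase may repair some molecules otherwise counted in N.

S still includes mispair-independent strand displacement. Since Msh2-Msh6 can inhibit displacement, its omission may overstate that term and should not be subtracted. Substitute Msh2-Msh6(F337A), which preserves inhibition but impairs mispair binding. The mispair-dependent part of S should then disappear.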